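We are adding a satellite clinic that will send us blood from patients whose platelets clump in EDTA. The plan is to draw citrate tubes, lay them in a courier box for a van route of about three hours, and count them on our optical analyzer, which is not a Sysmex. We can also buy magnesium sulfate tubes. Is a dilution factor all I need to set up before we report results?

A platelet count comes from detecting separate particles, so platelets that join into clumps on the way to the analyzer go missing from the result. Without EDTA, gentle motion is enough to do this. Ordinary human blood in citrate or magnesium sulfate loses about 30% over three hours of slow rotation on counting with a Sysmex XN, enough to make a normal count look low. A dilution factor restores none of that.

Your van, analyzer and patients could each change the size of the loss, so measure it on your own route.

1. Recruit about ten people from the patient group you will serve. Draw a pair of tubes for each anticoagulant you are considering, close enough to the analyzer to count at once.

2. Count every tube immediately and check a smear for clumps already present.

3. Send one of each pair around the courier route. Leave its partner upright and undisturbed, inverting it only at collection and just before counting.

4. Recount both after the usual delay. Calculate 100 × (later count − fresh count) / fresh count for each tube, and average by handling.

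5. Accept only handling that stays within about 4.5%. If the van fails, draw these patients at the main laboratory. If the resting tubes also fail, count sooner.

Include magnesium sulfate, counted by fluorescence if you have it. In ordinary blood on the XN it loses almost nothing in three hours at rest, whereas citrate loses about 15%. Do not rely on a clean smear to clear a citrate tube, since rotation takes off about 10% within fifteen minutes, perhaps through aggregates too small to score.

Report any low count from a transported tube with its handling, and repeat it fresh, because losses differ too much for a standard correction. Until the route passes, have these patients come to you, count their citrate tubes immediately, and multiply by 1.1.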